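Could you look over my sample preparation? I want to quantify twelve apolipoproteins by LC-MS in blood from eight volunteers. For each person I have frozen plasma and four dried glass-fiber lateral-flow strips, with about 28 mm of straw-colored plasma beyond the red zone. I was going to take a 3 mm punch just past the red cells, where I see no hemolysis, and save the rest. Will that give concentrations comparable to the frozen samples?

That punch will probably read high. Even without hemolysis, the 5 mm bordering the red cells can give almost twice the protein per area found farther along. Moving the punch is only a partial fix, since recovery continues to slope downward.

Instead, cut across each strip at 5 and 20 mm from the red edge and digest everything between the cuts. Those distances have been checked on little material, so first run successive 5 mm sections from three extra strips for each of two volunteers, and see where unnormalized recovery levels off. Calibrate your window's volume per area against the frozen plasma.

Next, plot each protein's relative deviation from its replicate mean. Where a whole strip runs high or low, apply:

corrected response = response × (mean total protein across replicates / this strip's total protein).

Retain the uncorrected numbers, as scaling between people removes true differences in total protein. Finally, require a coefficient of variation under 20% for each apolipoprotein, and examine its strip-to-liquid ratio across volunteers, because a good overall correlation can conceal bias.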